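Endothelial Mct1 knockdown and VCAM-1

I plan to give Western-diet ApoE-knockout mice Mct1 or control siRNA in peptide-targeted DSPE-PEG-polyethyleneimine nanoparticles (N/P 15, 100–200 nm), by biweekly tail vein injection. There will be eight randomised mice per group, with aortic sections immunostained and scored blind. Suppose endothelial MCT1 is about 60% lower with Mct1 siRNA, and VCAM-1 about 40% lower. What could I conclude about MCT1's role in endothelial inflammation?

The siRNA begins in a polyethyleneimine complex, which protects it in blood. Much of the dose will end up in liver, spleen and lung, and much of what enters cells will remain in endosomes. The 60% fall in endothelial MCT1 shows that enough nevertheless reaches the intended cytoplasm. Inflammation caused by the carrier, or any effect of the peptide on its receptor, is shared with the control group.

The fraction delivered elsewhere could silence Mct1 in hepatocytes or macrophages and lower VCAM-1 indirectly. To explain a 40% fall, it would have to change circulating lipids or inflammatory signals substantially. That is possible, but with targeted delivery and clear knockdown in the very cells being scored, a local effect is the simpler explanation. Plasma cholesterol and liver MCT1 would check this.

Inside the cell, the guide strand could also repress unrelated transcripts, which a control sequence cannot reveal. It would have to hit Vcam1 or its regulators strongly enough to mimic the predicted result. This is the less likely explanation, and a second Mct1 sequence would address it.

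Finally, VCAM-1 is made, displayed, internalised or shed, and staining records only what remains in the tissue. Plaque smooth muscle cells also express it, so a whole-section score could partly reflect lesion size. Scoring within a CD31-positive luminal layer removes most of that contribution, and there is no particular reason for fixation or antibody access to differ between groups.

The result would therefore support the conclusion that MCT1 promotes endothelial VCAM-1 expression, and so contributes to endothelial inflammatory activation in these mice. Partial knockdown giving a partial reduction is coherent, although the two percentages do not measure what share of VCAM-1 depends on MCT1. Showing that lactate transport is the mechanism, that the effect is wholly intrinsic to endothelium, or that monocyte recruitment falls would each require a further experiment.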